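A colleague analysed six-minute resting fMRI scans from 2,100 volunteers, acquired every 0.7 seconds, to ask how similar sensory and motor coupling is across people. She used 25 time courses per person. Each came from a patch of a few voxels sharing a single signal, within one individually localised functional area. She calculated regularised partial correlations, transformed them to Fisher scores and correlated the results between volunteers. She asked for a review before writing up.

Her analysis suits the question, and she should go ahead. A count of 25 would deserve attention if these were whole-brain modes from stochastic PROFUMO. Such broad modes probably blend subcomponents with different time courses, creating spurious edges that differ between people. In a large cohort, one would then fit 100–150 modes and verify that the additions survived, expecting sparser and more consistent connectivity.

Here, however, every time course comes from a tiny patch carrying one signal. Nothing broad has been compressed, so there are no merged subcomponents for extra modes to separate. A larger decomposition would merely replace the areas she set out to study with different objects.

She can keep her 25 regions and her partial correlations, apply z = atanh(r) as before, and correlate the 300 upper-triangle entries for each pair of volunteers. The report should give the distribution of those similarities, the regularisation setting and the usual head-motion checks. It should also explain that each edge is conditional on the other 23 regions measured.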